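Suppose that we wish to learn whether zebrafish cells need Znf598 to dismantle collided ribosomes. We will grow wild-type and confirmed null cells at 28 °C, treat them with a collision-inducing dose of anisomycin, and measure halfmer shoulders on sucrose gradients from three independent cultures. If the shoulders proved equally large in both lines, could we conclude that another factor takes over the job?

The inference runs from a particle's size to the reaction that made it. Wherever two routes give products of matching size, the assay pools them, and activity appears where there may be none. DNA mismatch repair assays offer an example. Two nearby nicks on opposite strands can break an unrepaired molecule into the very fragments that are scored as repair.

A halfmer is an mRNA bearing complete ribosomes and one additional 40S subunit. Splitting could leave that subunit behind, but it might equally be waiting to initiate. That second explanation is unproven, yet human neuroblastoma cells lacking ZNF598 do form halfmers in anisomycin, even while their disassembly response is suppressed. Fish cells may behave similarly, so equal shoulders could send us hunting for a backup factor that does not exist.

The question should be put to the rest of the trace. In the human cells, what depends on ZNF598 is the redistribution of polysomes into both 60S and 80S, although a simple splitting model would omit 80S. Profile both fish lines with and without anisomycin, express these three regions as fractions of total ribosomal absorbance, and keep halfmers out of the score. Use a time course to find where the lines differ most. If Znf598 is needed, the null should lose fewer polysomes and gain less 60S and 80S, whatever its shoulders do.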